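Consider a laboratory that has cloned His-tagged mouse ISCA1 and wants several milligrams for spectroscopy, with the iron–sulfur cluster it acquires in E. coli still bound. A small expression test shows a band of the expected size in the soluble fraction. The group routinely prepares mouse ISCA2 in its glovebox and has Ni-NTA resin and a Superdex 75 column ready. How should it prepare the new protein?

Begin in air, in the cold. Copying the ISCA2 procedure risks the batch, because tagged mouse ISCA1 can precipitate anaerobically yet stay soluble in air with nearly one transferable [2Fe–2S] cluster per dimer. The precipitation is an unexplained observation on one construct, other buffers might prevent it, and results elsewhere are mixed. Check by taking halves of one trial pellet through these steps with identical buffers, one in each atmosphere.

1. Use cells induced overnight at 20 °C, allowing for severalfold less protein than ISCA2 gives.
2. Sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Centrifuge at 144,000 × g for 90 minutes.
3. Incubate the supernatant with DNase I and 10 mM MgCl₂ for 45 minutes, and clarify again.
4. Bind to Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF. Elute with 200 mM imidazole.
5. Run a portion on Superdex 75 in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT, expecting mainly dimer. Verify that the cluster survives this and a freeze–thaw before committing the rest. Avoid stripping it, since the apoprotein is unstable.
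6. Measure iron and sulfide, and look for absorption bands at 320 and 420 nm.

Compare spectra before yields, because oxygen can change a cluster's type or binding site while leaving the protein loaded. Mössbauer or resonance Raman spectroscopy can resolve doubtful cases. If the spectra differ, default to anaerobic purification. If they match, choose the larger cluster yield, calculated as moles of soluble monomer × occupancy / 2, where occupancy is the smaller of iron and sulfide per monomer. If only air works, verify the cluster type independently with whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures. These reveal the form in E. coli, which need not be the native one.

Whichever route is chosen, perform any transfer assays anaerobically.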